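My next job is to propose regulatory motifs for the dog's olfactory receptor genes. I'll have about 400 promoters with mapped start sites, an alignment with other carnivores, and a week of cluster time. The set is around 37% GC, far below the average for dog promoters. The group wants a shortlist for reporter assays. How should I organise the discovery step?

With input this atypical, I have to decide what counts as ordinary. My instinct is to let the input's surroundings define it. But a correction for bulk bias also marks down any true signal that has the same bias, and it does so just when that signal must beat every other conceivable pattern. A candidate dropped at that stage never reaches a fairer test.

The bulk bias here is AT content, and the vulnerable signals are short AT-rich sites. My shortlist could end up with only GC-rich elements, leaving working sites unassayed. I can't be sure that dogs will behave like mice, and the evidence is limited to one gene family.

Still, in mouse olfactory receptor promoters a matched background can miss homeodomain sites that a genome-wide promoter background brings out, so I'll check directly. I will run MEME twice on the 200 upstream bases, once against a few kilobases of local sequence and once against all dog promoters, and merge the outputs. If something real was hidden, it may appear in the second run, though rare or degenerate sites could escape both, and I'll favour candidates that survive the later controls. Those will be enrichment over 10,000 dinucleotide-preserving shuffles, a surplus over the neighbouring upstream window, and greater conservation than the remaining promoter bases, all corrected for the number of motifs.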